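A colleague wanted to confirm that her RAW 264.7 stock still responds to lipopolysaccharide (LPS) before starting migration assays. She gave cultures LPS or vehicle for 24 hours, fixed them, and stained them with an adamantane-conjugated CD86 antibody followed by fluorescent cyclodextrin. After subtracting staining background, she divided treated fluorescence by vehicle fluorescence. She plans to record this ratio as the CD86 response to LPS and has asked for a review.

Her interpretation is sound. Adamantane complicates CD86 measurements when macrophages encounter it alive, as during two days of Ac4ManNAda labeling, which can raise the marker about as much as LPS does. Such experiments need separate controls for the free tag and the sugar.

Here adamantane entered only during staining, after fixation, so it had no opportunity to stimulate the cells. Those extra cultures are unnecessary. She should report the background-corrected ratio with its variation across independent cultures and attribute any clear increase to the LPS treatment.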